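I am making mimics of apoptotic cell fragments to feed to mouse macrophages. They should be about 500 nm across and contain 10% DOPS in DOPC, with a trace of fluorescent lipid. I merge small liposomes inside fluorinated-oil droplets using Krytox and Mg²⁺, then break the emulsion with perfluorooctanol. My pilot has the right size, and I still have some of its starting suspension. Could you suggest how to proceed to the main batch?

Measure what the pilot retained before copying its recipe. This process can more than double the DOPG share of DOPC/DOPG vesicles. DOPS may shift too, but needs its own calibration because charge alone does not predict retention.

Analyze the pilot and starting suspension by LC-MS with internal standards. Divide each lipid's standardized signal afterward by its value beforehand, and normalize to DOPS to get rᵢ. For targets tᵢ, use starting fractions (tᵢ/rᵢ)/Σ(tⱼ/rⱼ). Since this correction is unproven, also prepare mixes on either side, and select by measured final composition.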